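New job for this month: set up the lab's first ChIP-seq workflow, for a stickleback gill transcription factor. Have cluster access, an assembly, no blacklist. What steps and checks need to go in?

Start with antibody validation, since few are tested in stickleback. Check epitope conservation, then confirm the target by western and ideally IP with mass spectrometry. Plan three biological replicates with matched inputs, recording sex and population. Pilot 1% formaldehyde for ten minutes on rinsed gills, shear to 200 to 500 bp and aim for 20 million read pairs each.

For analysis, I'd run a pinned version of nf-core/chipseq, testing it on its bundled data first. It covers read QC, trimming, alignment, duplicate handling and MACS peak calling. Use narrow peaks and an effective genome size calculated from your assembly, roughly 400 Mb. Add IDR at 0.05 on relaxed peak calls. Snakemake is better if you expect heavy customization.

In place of a blacklist, flag abnormally high input coverage with GreyListChIP, drop mitochondrial reads and require mapping quality of about 30. Check whether your assembly includes the Y, because sex affects coverage there and on chromosome XIX.

Look for duplication below about 20 to 30%, over 1% of reads in peaks, a clear fragment-length peak in strand cross-correlation, and agreement between replicates. The expected motif centered on summits is especially persuasive. Take one ChIP and input all the way through, including browser inspection, before committing more fish. Call that pilot's peaks with and without input at the same fragment length, since a sparse or uneven input may underestimate background and add weak peaks. Keep the input unless it mainly adds flat, motif-poor peaks. In that case, use no-control calls and discard sites with obvious input pileups.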